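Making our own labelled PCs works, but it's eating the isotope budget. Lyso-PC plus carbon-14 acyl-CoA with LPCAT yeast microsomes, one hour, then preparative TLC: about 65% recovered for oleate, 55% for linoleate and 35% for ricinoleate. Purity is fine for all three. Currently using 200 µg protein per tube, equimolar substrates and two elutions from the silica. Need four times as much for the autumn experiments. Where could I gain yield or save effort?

I'd first raise lyso-PC to a two- or threefold excess, so that the cheap substrate drives the expensive one into product, and cut the protein and time. Yeast microsomes hydrolyse acyl-CoA, and LPCAT can exchange label back out of PC. Ricinoleoyl-CoA is hydrolysed especially fast and BSA barely protects it, which may explain your 35%. Try 25, 50 and 100 µg for 10 and 30 minutes at tracer scale, starting with ricinoleate. Keep lyso-PC around 100 µM or below, with about 1 mg/ml fatty acid-free BSA, as it is a detergent. Less protein also means less yeast PC diluting your product.

On one normal prep, count the aqueous phase with its protein precipitate, the free fatty acid band and spent silica. Aqueous or precipitate counts suggest incomplete reaction, so allow longer. Free fatty acid means hydrolysis, so add the acyl-CoA in portions. Counts on silica call for better elution.

For that, scrape promptly, wet the silica and extract three times with chloroform/methanol/water (1:2:0.8), then split the phases and re-extract the upper one. Check that you're scraping the whole ricinoleoyl-PC band, which runs slightly below ordinary PC.

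For autumn, scale up the volume at the winning concentrations and streak one batch per plate. Store aliquots under argon at −80 °C, with BHT for linoleate. Save the free fatty acid bands too, especially ricinoleic acid, since acyl-CoA synthetase can recycle them (pilot this first). If ricinoleate stays poor with little free acid, try another LPCAT.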